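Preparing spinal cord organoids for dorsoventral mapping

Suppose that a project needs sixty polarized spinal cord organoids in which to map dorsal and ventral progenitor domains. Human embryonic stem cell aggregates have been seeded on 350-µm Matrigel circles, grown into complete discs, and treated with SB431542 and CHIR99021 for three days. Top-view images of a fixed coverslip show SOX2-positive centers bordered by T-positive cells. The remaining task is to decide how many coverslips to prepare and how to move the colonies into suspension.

The number of coverslips depends on how many colonies form a central protrusion, and that depends strongly on coverage at induction. Complete discs mostly become domes. Because domes usually develop a SOX2 center and a T edge too, counting well-stained colonies can greatly overestimate the supply.

Prepare a fresh batch, feed it the morning after seeding, and inspect it that afternoon. Begin induction when most islands are at least about half covered but still show bare matrix. If they have filled, reseed with fewer cells. Give 10 µM SB431542 and 3 µM CHIR99021 for three days, replacing the medium daily.

In confocal side views, count colonies with a localized projection above a flat base, excluding those that bulge across their whole width. Most should qualify. Divide sixty by the number of protruding colonies per coverslip, round up, and allow extra for later losses. Detach these colonies gently without enzymes and grow them individually in low-attachment wells with 20 ng/mL bFGF for six days.

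The coverage effect is known mainly from one line, so confirm it before scaling up. Domes have not been shown to be incapable of forming organoids.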